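What do discarded flies and overlooked algal proteins have in common?

After a mobile DNA element is removed from a fly gene, PCR may show a normal-sized product even though the protein is missing, possibly through a small, distant lesion. Keeping only obvious deletions loses that mutant.

In crude algal lipid droplets, a true coat protein may be no more concentrated than in control fractions, perhaps through contamination and shedding. Keeping only enriched proteins loses it. Each rule mistakes a common sign for a necessary one.

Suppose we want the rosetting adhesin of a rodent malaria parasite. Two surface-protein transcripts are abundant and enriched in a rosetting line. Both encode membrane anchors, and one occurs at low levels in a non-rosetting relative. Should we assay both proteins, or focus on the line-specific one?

Focusing makes one expected sign compulsory, which removes exceptions without testing them.

- Line specificity matches the deletion or enrichment requirement.
- The shared transcript matches the lost mutant or coat protein.
- Binding assays supply the independent examination.

We could thus discard the adhesin. In Plasmodium falciparum, a variant unique to the rosetting line can stain nearly every mature infected cell while being a passenger, probably displayed with the real adhesin. Rodent parasites use different protein families, so this is grounds only for checking. Assay both candidates in parallel for erythrocyte binding, and both antibodies for rosette disruption, with irrelevant controls. Accept a candidate when these agree with surface staining.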